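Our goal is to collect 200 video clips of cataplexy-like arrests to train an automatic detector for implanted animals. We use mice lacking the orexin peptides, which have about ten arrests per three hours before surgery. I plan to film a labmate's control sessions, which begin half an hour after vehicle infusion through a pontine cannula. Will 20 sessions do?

Budget for about 400 sessions, or find another source of clips. Pontine cannulation with a recent vehicle infusion can cut arrests by around 95%, so divide your target by 5% of baseline: 200/0.5 = 400. Twenty sessions might yield only ten clips. Intraperitoneal saline sessions in unoperated mice should stay near baseline, although those clips would show no implant.

The estimate rests on limited evidence from receptor knockouts and may differ in your line. Check by filming a few mice before surgery, after recovery without infusion, and after vehicle.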